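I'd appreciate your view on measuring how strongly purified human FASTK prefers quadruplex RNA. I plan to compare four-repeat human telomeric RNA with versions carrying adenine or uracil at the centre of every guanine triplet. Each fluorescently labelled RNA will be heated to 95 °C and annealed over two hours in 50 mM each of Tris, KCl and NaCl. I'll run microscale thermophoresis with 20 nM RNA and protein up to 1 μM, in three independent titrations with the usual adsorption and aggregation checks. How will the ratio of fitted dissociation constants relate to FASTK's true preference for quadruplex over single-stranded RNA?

Thermophoresis responds to changes in the labelled RNA's movement and dye environment when protein binds. It does not identify the RNA's fold, so the structural interpretation rests on what distinguishes the RNAs.

If the mutants still formed quadruplexes, they would conceal a preference. That is unlikely here. Changing every GGG to GAG or GUG leaves no consecutive guanines to build the usual stacked quartets, whereas the original should fold very stably in 50 mM potassium. Any alternative pairing in the mutants would rely on weak A–U and G–U pairs, so they should be mostly single-stranded at 20 nM.

The substitutions also change sequence, however. A protein with no quadruplex preference that simply recognised GGG runs could also favour the original, while affinity for the introduced bases would shrink the ratio. Such effects can be severalfold, enough to matter for a modest preference. Agreement between the adenine and uracil versions would argue against an effect of the introduced base, although both lack GGG.

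The concentration range limits the number obtainable. Dissociation constants near 20 nM need a fit that accounts for depletion, and those well below it become upper limits. Constants above a few hundred nanomolar will lack a good plateau at 1 μM protein. Either case may leave only a lower bound on the ratio, and a flat trace can also mean binding without a thermophoretic change.

If all curves are well defined and the mutants agree, the mutant constant divided by the telomeric constant is a reasonable estimate of FASTK's preference for this quadruplex over closely related single strands, with no appreciable underestimate from mutant quadruplexes. If the mutants do not saturate, it should be reported as a lower bound. Attributing the whole preference to shape would take a control that better preserves sequence, such as 7-deazaguanine RNA.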